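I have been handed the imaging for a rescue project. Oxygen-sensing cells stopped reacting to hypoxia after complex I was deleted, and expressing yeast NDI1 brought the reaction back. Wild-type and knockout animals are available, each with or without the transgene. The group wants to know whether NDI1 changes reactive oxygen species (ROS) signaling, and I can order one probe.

I should order matrix-targeted roGFP, since the matrix is the side NDI1 works on. The intermembrane space is tempting because the native signal appears there. But peroxide escaping from the matrix could produce the same trace, and I would learn nothing about its origin.

Nor can I assume that less oxygen means less matrix ROS. That holds in ordinary glomus cells, but NDI1 flips the direction, apparently by leaking electrons when reduced ubiquinone piles up. The evidence is narrow, so I will pilot all four genotypes. Wild type carrying NDI1 can flip too, which rules it out as a neutral control.

Any coexpressed GFP has to go first. Then I will follow each cell throughout, subtract background, and take F400/F484 late in hypoxia minus the starting ratio. I need to see recovery, followed by a response to 0.1 mM hydrogen peroxide.

If only NDI1 cells give positive differences, I will report that the rescue changes where ROS rises. Causation stays open, because NADH signaling comes back as well.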